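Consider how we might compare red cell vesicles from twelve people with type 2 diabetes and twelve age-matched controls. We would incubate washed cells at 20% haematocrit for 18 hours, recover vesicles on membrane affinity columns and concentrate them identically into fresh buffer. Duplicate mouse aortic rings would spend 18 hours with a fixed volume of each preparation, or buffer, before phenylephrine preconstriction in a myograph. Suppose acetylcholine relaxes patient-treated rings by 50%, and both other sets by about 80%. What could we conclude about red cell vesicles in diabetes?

We could conclude that red cells from people with type 2 diabetes release vesicle material that impairs acetylcholine-induced relaxation in otherwise healthy arteries, whereas the material from the same quantity of control cells has no evident effect. This assumes that the difference is consistent across donors, with duplicate rings averaged to give twelve values per group.

The buffer rings show that the aorta still relaxes well after 18 hours of incubation. The control preparations give the same 80%, so neither column reagents nor the mere presence of human vesicles explains the loss. Against those two references, a fall to 50% is substantial, removing nearly two fifths of the normal response. Washing the cells and recovering the vesicles into fresh buffer also leaves little of the donors' plasma glucose, lipids or medication to reach the rings.

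We might hesitate over adding a fixed volume without counting the vesicles, since patients' cells could shed more of them. That would matter if we were claiming that each vesicle is more harmful. Here, however, we start at the same haematocrit, collect for the same time and concentrate identically, so we are comparing the output of equal amounts of red cells. Any difference in yield is part of the biological effect we set out to measure. Greater numbers, altered cargo and readier uptake would all lead to the same conclusion.

Acetylcholine relaxes mouse aorta mainly by releasing nitric oxide from the endothelium, so the result points to a disturbance of that pathway. We could locate it with sodium nitroprusside, which supplies nitric oxide directly to the smooth muscle: a normal response would place the defect in the endothelium. Red cell vesicles would then be a plausible contributor to the endothelial dysfunction of diabetes, with the size of their contribution in patients still to be established.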